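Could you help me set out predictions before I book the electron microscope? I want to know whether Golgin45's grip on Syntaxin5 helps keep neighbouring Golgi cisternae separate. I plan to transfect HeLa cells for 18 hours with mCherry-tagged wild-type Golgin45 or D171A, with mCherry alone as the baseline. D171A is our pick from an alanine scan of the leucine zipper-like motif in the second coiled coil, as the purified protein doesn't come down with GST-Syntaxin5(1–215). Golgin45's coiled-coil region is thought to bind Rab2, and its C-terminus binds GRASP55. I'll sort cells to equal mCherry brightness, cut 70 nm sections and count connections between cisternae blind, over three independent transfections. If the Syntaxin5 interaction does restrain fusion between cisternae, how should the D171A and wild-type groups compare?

The count responds to membrane continuities that happen to lie within a 70 nm slice. Many will be missed, and some oblique overlaps will mimic them, but with similar stack geometry and a requirement for a continuous lumen, these errors should affect the groups alike. They limit absolute numbers without being likely to reverse the ranking.

Endogenous Golgin45 could hide the effect, because it remains able to bind Syntaxin5. For that to erase the difference, the mutant would have to leave the native protein largely in place and functioning. However, D171A retains the C-terminus that binds GRASP55, and transient expression usually supplies a considerable excess. It should therefore compete for Golgi docking sites, and may also pair with native Golgin45 through its coiled coils. A dominant effect is reasonable to expect, although a negative result would be inconclusive without depletion and rescue.

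The same signal could also arise if D171A disrupted folding or Rab2 binding. That would require a change reaching beyond the Syntaxin5 contact. Alanine is well tolerated in helices, and an aspartate is unlikely to form the hydrophobic core of the zipper, so gross disruption is not the likeliest outcome. Normal Golgi localisation and retained Rab2 and GRASP55 binding would support the specific interpretation. If the Syntaxin5 interaction played no part in separating cisternae, the brightness-matched mutant and wild-type groups should look alike, including any changes caused simply by overexpression.

If the hypothesis is right, D171A cells should show more connections between neighbouring cisternae than wild-type cells. Wild type should lie near the mCherry baseline, or slightly below it if the native restraint is not already saturated. The informative comparison is D171A against wild type, expressed per stack profile or length of cisterna, and the planned design is suitable for making it.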